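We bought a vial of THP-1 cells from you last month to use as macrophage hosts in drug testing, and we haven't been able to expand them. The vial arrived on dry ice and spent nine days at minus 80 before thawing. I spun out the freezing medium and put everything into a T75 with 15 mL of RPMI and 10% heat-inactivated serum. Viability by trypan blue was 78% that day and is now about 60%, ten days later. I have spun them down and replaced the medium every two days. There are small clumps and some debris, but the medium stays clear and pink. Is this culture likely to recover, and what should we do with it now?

It may recover, but 60% viability and falling after ten days makes that uncertain. The likeliest problem is that the cells are too sparse. THP-1 cells depend on density and on medium they have conditioned, so 15 mL was probably too much, and spinning every two days loses both cells and their secreted factors. Nine days at minus 80 may also have weakened them. Clear, pink medium fits slow growth and argues against bacterial or fungal contamination, and small clumps are normal during recovery.

Here is what we suggest:

- Count the viable cells today. Spin once at about 150 × g for 5 minutes, saving the supernatant.
- Resuspend at 400,000 to 500,000 viable cells per mL, using roughly half saved and half fresh medium. Use an upright T25, or a 12-well or 24-well plate if that gives only 1 to 2 mL or less.
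- Raise the serum to 20% for now. Make sure the medium contains 2 mM glutamine, and add fresh 2-mercaptoethanol to 0.05 mM.
- Stop the routine spins. Leave them at 37°C in 5% CO2, count every three to four days, and add a little medium as numbers rise.
- Once they reach about 800,000 per mL, dilute to 400,000. Return to 10% serum when growth is steady, and keep them below one million per mL.

Rising viable cell numbers within a week are the best sign, as the percentage can lag while dead cells linger. If the medium turns purplish, check the CO2 supply and that the cap is vented.

If there is no increase after seven to ten days, or you find very few live cells today, send us the lot number, order details and counts so we can discuss a replacement. Thaw any new vial on arrival or store it in liquid nitrogen vapour, and start it in a T25.

Before drug testing, wait for viability above 90% and doubling about every two days, test for mycoplasma, and freeze an early bank.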